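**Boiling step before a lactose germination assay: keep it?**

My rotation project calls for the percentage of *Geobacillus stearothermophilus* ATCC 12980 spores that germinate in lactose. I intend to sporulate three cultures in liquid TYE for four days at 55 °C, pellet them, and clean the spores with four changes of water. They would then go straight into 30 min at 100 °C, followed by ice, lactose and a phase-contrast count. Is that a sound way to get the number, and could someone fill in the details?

**Best answer**

Yes, keep the heat step. It causes trouble in this strain when the spores have first been purified with ethanol. Ethanol is an activation treatment in its own right, and heating afterwards essentially abolishes germination in lactose or glucose, although either treatment alone activates the spores. Your cleanup uses only water, so heat is the single activation your spores receive, and it does not block their response.

Here is the whole procedure.

1. Grow your three independent cultures in liquid TYE at 55 °C and 250 rpm for four days. Keep them separate throughout, so that you finish with three spore preparations.
2. Collect each culture by centrifuging at 3345 × g for 20 min at 4 °C, and discard the spent medium.
3. Wash each pellet four times with water, resuspending it fully each time.
4. Heat the washed suspensions at 100 °C for 30 min. This prepares the spores to respond to the sugar.
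5. Move the tubes to ice for 15 min.
6. Suspend the spores at an OD600 of 0.4–0.6 in 25 mM HEPES, pH 7.4, with 100 mM lactose.
7. Incubate for 4 h at 55 °C.
8. Examine 100–150 spores from each preparation by phase contrast. Bright spores are ungerminated, while both dark and grey spores count as germinated.
9. For each preparation, calculate percentage germination as 100 × (dark + grey) / total spores scored, and then average the three values.

Germination after this treatment is comparable to what ethanol activation gives. It is not always complete, so some bright spores at the end are an ordinary part of the result and belong in the denominator.

Go ahead with the water washes and the full 30 min at 100 °C, and report the mean and spread as the lactose response of your spores.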